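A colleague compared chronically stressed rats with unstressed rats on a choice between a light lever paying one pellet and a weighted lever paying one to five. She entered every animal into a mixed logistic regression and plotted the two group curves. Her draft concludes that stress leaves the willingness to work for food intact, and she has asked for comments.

Please count the rats in each group that always chose the weighted lever. An excess among stressed animals could inflate low-reward effort and mask a high-reward deficit in the others, even with random effects. Evidence for this is mixed in humans and may not transfer to rats, so inspect each animal's curve. Compare the counts using Fisher's exact test, then report the same model with and without those animals. Because removing them itself lowers the mean, treat any disagreement as two findings: how common inflexibility is, and how flexible rats differ.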